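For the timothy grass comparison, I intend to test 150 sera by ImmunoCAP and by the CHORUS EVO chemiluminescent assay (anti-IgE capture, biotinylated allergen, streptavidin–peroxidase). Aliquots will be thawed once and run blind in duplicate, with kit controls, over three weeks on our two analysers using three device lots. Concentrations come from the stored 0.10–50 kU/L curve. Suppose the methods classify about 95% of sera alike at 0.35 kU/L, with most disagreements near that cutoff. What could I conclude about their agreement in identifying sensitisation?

The first thing I would weigh is whether lots, analysers or days could shift the signal, since you are reading concentrations from a stored curve. They could, but a shift only changes the classification of sera close to the cutoff. As a rough illustration, a 15% bias would affect those between about 0.30 and 0.40 kU/L and leave clear negatives and positives alone. Your kit controls should expose gross drift, and your 95% already includes the variation from three lots, two analysers and three weeks. A large shift would also tend to produce disagreements well away from the cutoff, which is not the main pattern you describe.

The assay formats also differ. Anti-IgE capture makes timothy-specific IgE compete with the patient's other IgE for binding sites, whereas ImmunoCAP presents an excess of immobilised allergen. Very high total IgE could therefore lower the CHORUS result, as could high-dose biotin through the streptavidin step. These could explain an occasional striking mismatch, but with only seven or eight discordant sera, mostly borderline, there is little room for either to be a common problem in this panel.

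You could conclude that the two methods agree well in identifying timothy grass sensitisation at 0.35 kU/L in sera like yours, with the remaining disagreement largely what you would expect from imprecision and small calibration differences around a threshold. Report about 95% overall agreement, with a 95% confidence interval of roughly 90–98%, together with the two-by-two table, positive and negative agreement, and kappa, since the overall figure depends on how many sera are positive, negative or borderline. The conclusion covers classification for sensitisation. It does not establish that the kU/L values are interchangeable across the range or that a positive patient has clinical allergy.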